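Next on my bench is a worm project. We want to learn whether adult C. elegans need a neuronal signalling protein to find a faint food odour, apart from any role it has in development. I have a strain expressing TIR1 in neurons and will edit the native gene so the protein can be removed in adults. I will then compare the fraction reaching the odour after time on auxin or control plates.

The choice that matters most is what I attach to the protein. A GFP-degron would make edited animals easy to inspect, but it might reduce activity from hatching onward. Tracking a faint odour could require nearly full activity. Control worms would then already fail, and auxin would appear to do nothing, even if it removed the protein and altered some other behaviour.

I have no live imaging planned, so I will insert a linker, a minimal degron and a short FLAG epitope. I can enrich with a separate co-injection marker, single out animals, genotype for homozygotes and follow depletion by FLAG immunoblot.

The TIR1 parent and edited strain will go through this exact odour assay, on and off auxin, in at least three biological replicates. Taking P as untreated parent, V as edited control and I as edited with auxin, I need 1 − V/P near zero and no auxin effect on the parent before trusting 1 − I/V.

The case against bulky tags rests on little evidence, and mine could still interfere. If V is low and I matches it, I will relocate the tag before concluding anything.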